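When does a low number mean that little was there?

Peptides in wound fluid are collected through a filter that holds back large proteins. With urea as the only additive, the fluid looks poorer in peptides than it is, probably because many cling to the retained proteins or the membrane.

Heart attack mortality is often calculated from inpatient records. A country that bills emergency department deaths as outpatient visits drops those deaths from its figures and looks safer. Both methods exclude a particular part of what they claim to describe.

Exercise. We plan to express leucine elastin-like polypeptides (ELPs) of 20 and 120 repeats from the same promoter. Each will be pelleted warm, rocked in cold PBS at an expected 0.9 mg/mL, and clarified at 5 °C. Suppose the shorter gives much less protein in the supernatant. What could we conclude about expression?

Solution. Only dissolved material reaches the assay, and equal handling needn't give equal recovery. Clarification acts as the filter or billing rule, and undissolved ELP as the missing peptides or deaths. The shorter construct could be wrongly judged a poor expresser, so no conclusion follows yet. Unlike missing records, lost product needs physical recovery before it is usable.

Short, hydrophobic ELPs can fail to disassemble on cooling well below their assembly temperature, while longer ones redissolve. The 20-repeat leucine chain is particularly vulnerable above about 0.4 mg/mL. Experience varies between laboratories, so look for it in the cold pellet by gel. Repeat with minimal time above the transition temperature, immediate chilling, and 30 minutes of bath sonication on ice before clarifying. If product remains in the pellet, add cold buffer and sonicate again before comparing yields.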